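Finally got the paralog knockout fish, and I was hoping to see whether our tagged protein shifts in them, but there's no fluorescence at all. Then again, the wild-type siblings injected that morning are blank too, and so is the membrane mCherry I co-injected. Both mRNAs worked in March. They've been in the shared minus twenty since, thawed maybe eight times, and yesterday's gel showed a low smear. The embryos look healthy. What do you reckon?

Your mRNA has almost certainly degraded. Two previously good transcripts have failed together, the wild types are blank too, and a low smear is what you'd expect after repeated thawing and a little RNase. This tells you nothing about the knockout yet.

I'd make both fresh. Linearize the plasmids, confirm complete cutting, clean them up and transcribe with a capped kit, adding a poly(A) tail if the vector provides no polyadenylation signal or encoded tail. After DNase treatment and column or lithium chloride purification, heat a little at 70°C for five to ten minutes in formamide loading dye and run it on a fresh gel. You want a tight band near the expected size. Don't rely on the NanoDrop, since degraded RNA still reads well. Store single-use aliquots of 1–2 microliters at minus eighty, and replace the water, injection buffer and phenol red, since a contaminated shared reagent could have killed both.

Before spending knockout embryos, test on wild types. Inject about 1 nl at the one-cell stage, using your March doses or roughly 100–200 pg of the fusion and 50 pg of mCherry. Membrane mCherry should be visible by shield stage, around six hours, and clear the next morning. If you can borrow an mRNA that worked recently, inject that alongside.

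If fresh RNA also smears, run an RNA ladder beside it to separate a dirty gel tank from a bad prep. If it's intact but only the borrowed RNA glows, suspect capping and use fresh reagents. If everything is blank, check delivery by calibrating the drop in mineral oil and watching the phenol red enter, then check the microscope with a fluorescent transgenic. Plasmid with a suitable promoter, at about 25 pg, is a mosaic stopgap.

For the real comparison, inject knockouts and siblings from the same mix and needle, and use the lowest dose you can image, since overexpression can mask a shift in localization.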